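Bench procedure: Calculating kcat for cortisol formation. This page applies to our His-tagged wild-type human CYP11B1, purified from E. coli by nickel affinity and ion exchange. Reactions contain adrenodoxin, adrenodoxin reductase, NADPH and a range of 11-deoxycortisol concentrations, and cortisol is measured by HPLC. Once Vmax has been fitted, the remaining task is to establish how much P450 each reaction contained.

1. **Set aside any routine CO difference value.** Even substrate-saturated CYP11B1 is incompletely reduced by dithionite and partly escapes detection. Missing half would double your kcat.
2. **Blank on matched buffer and prepare two 1 cm cuvettes of approximately 1 µM enzyme.** Absolute spectra reveal ferric protein that subtraction hides.
3. **Saturate the first with 400 µM 11-deoxycorticosterone.** Require a clean shift to around 392 nm, because leftover imidazole can compete. Divide A393 by 0.096 to obtain µM without relying on reduction.
4. **Put 5 mM Cymal-5, without steroid, in the second.** It makes full conversion possible. Add fresh dithionite, scan, bubble CO and rescan until the 448 nm signal peaks.
5. **Verify that no 392 nm peak remains.** Only then subtract the pre-CO scan and divide (ΔA450 − ΔA490) by 0.091 for µM.
6. **Correct both values for dilution and compare.** Incomplete reduction or rising P420 makes the CO result a lower bound. In that case use step 3, remembering that it can include inactive heme.
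7. **Divide Vmax by the reaction's enzyme concentration.** Reactions must lack Cymal-5, which might compete with substrate.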